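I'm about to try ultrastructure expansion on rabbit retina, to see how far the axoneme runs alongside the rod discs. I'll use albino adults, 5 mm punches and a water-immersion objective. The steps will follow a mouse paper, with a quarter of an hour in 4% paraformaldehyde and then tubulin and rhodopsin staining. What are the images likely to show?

Your measurement relates a durable structure to a delicate one, using conditions worked out in another animal. Lightly stabilized specimens can enlarge unevenly, with filament bundles keeping their form while layered membranes come apart. The relationship between them is then unreliable, however sharp the filaments look.

I would expect good connecting cilia, but I suspect the rhodopsin outlines may be broken or swollen. That happens in dog with your timing, probably because the disc stacks are underfixed. I can't say that rabbit will follow, but if it does, you could mistake displaced discs for a natural separation from the axoneme.

Dog eyecups do better with 3 hours in 4% paraformaldehyde and a further 24 hours in 2%. This improves outer segment preservation without detectably limiting expansion or relocating ciliary proteins. Fix one rabbit eye that way and its fellow your way, then denature both for 90 minutes at 95°C. Use whichever schedule gives rhodopsin outlines closer to an unexpanded section, provided its gel reaches about four times the starting diameter.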